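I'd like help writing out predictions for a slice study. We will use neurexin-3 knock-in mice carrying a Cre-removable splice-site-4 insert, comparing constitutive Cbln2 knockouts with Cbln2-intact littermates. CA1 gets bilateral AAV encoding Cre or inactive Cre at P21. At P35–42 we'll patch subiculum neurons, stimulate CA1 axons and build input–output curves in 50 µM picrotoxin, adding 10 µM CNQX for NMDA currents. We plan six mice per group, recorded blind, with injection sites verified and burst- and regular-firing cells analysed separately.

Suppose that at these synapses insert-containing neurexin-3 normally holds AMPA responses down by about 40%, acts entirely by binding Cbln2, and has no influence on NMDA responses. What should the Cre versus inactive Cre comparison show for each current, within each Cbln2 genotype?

I start from what the input–output slope measures: the number of axons recruited, their release probability and the postsynaptic receptor response. Cre removes the insert from presynaptic neurexin-3 while leaving the protein in place, so it should relieve the suppression. If the insert holds AMPA responses at 60% of their unsuppressed size, removal gives 1/0.6, or about 1.67 times the control response.

Could lifelong Cbln2 loss imitate or hide this through changes in Cbln1, neurexins or GluD receptors? It could shift the knockout baseline, but both virus groups share that history, so the shift cancels within genotype. To restore a Cre effect, another ligand would have to carry the insert's signal, which the assumption of complete Cbln2 dependence excludes. I would keep that caution for comparing absolute amplitudes between genotypes.

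I also wonder about uninfected axons, since the electrode recruits those too. If roughly 80% of the baseline response comes from axons that recombine, the increase would be about 53%, and with half it would be about 33%. With well-covered CA1 injections, this should trim the effect without erasing it. If the insert did nothing, I would see overlapping curves even in Cbln2-intact mice, while a general change in recruitment or release would tend to move NMDA currents along with AMPA currents.

So in Cbln2-intact mice, I predict a steeper AMPA curve with Cre than with inactive Cre, by up to about 67%, and overlapping NMDA curves. In Cbln2 knockouts, I predict no Cre effect on either current, because the suppression is already absent. Barring a compensatory baseline shift, both knockout AMPA curves should lie near the fully relieved level of intact mice. The same pattern should hold in burst- and regular-firing cells.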